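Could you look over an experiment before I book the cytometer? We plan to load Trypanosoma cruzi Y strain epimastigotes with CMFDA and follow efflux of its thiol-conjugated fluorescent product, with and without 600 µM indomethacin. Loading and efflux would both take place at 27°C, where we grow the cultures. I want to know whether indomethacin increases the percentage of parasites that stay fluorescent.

Your plan is sound, including the temperature.

Incubating these parasites at 27°C becomes a problem when the exported dye is carboxyfluorescein. With that substrate, indomethacin moves few cells into the retaining gate at 27°C and several times as many at 37°C, so the cooler assay can miss transport. You are following the thiol-conjugated product of CMFDA, however. With this dye, 600 µM indomethacin shifts the same share of Y strain epimastigotes at either temperature. Warming would take them away from their growth conditions without improving your readout.

Divide each culture between an indomethacin tube and a matched solvent control. Load both with CMFDA according to your usual protocol, wash, and resuspend in dye-free medium for efflux. Keep the drug in the treated tube during both incubations. On the cytometer, use the solvent control to place the retaining gate, then apply that gate unchanged to the treated sample. Report the difference in the percentage of retaining cells for each independent culture.

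Book the instrument and run both incubations at 27°C.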